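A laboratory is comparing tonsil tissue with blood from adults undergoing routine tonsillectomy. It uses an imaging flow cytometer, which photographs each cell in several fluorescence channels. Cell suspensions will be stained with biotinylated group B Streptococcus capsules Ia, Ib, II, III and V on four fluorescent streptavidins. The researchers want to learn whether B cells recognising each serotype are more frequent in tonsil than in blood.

Group B Streptococcus capsules carry terminal α2,3-linked sialic acid, so Siglec receptors can bind them regardless of a cell's antibody specificity.

**Question 1. Does an image of a B cell with two probe colours prove specificity?**

No. Some B cells apparently capture these probes through Siglecs, and they also show surface fluorescence. They escape a dump channel and, because they bind polysaccharide, pass decoy and dual-colour gates. Unequal numbers of them could mimic a tissue difference, while discarding them risks losing specific cells.

**Question 2. How should the samples be stained and scored?**

The essential step is blocking Siglec-9 before the probes arrive.

Allocate five of the six possible colour pairs to serotypes. Prepare each colour separately, slowly adding streptavidin to reach four moles of polysaccharide per mole of streptavidin. Quench with 28 µM biotin and centrifuge for five minutes at 2,500 × g.

Working on ice, apply viability dye and Fc block in PBS for 20 minutes, then surface antibodies for 20 minutes. Wash after each in PBS containing 0.5% BSA and 2 mM EDTA. Add **10 µg/mL unlabelled anti-Siglec-9**, provisionally for 15–20 minutes with no wash. Withhold probes from one control, stain the rest for 30 minutes at a concentration titrated around 2.5 µg/mL, and wash.

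Score a B cell only if it has **both assigned colours and neither of the others**. Record cross-reactive cells separately.

**Question 3. What would make the comparison trustworthy?**

The block rests on little evidence, so compare treated and untreated portions of each tissue. Cross-reactivity should drop while single-serotype cells persist, and what remains may be genuine. A 30-minute pre-incubation with 100 µg/mL unmodified capsule should suppress only its own serotype, with a mismatched capsule controlling for Siglec competition. Antiserum-coated beads should capture only their matching probe. Finally, use the unassigned pair to estimate each tissue's detection limit.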